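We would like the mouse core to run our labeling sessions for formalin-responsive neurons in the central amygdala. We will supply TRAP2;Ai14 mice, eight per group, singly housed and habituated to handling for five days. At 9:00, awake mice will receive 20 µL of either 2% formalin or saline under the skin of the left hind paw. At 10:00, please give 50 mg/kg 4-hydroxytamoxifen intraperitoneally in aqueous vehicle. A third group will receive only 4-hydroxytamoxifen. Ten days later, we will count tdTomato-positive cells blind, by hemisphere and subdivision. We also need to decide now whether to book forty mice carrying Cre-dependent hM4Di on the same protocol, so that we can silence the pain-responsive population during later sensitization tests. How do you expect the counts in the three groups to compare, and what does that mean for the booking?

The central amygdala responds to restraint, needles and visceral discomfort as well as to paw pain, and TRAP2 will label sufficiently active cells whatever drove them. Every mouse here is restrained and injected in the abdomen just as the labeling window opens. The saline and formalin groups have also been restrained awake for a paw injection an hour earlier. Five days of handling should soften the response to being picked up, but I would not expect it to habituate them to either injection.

Will the response to that paw injection have faded by 10:00? Probably not. The recombinase takes time to accumulate and then lingers, so cells that fired at the needle should still contain it when the drug arrives. I expect the lowest counts with 4-hydroxytamoxifen alone, clearly more with saline, and the most with formalin, though perhaps by a narrow margin. Those needle-responsive cells would also express hM4Di, and no subtraction could remove them from a silencing experiment.

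The two stimuli differ in duration, however. Restraint and puncture are over in moments, whereas formalin inflames the paw for hours. Later dosing should let saline fall toward baseline while still capturing cells with sustained activity, which suits your sensitization tests. The abdominal injection will remain as a background shared by all three groups.

I would not book the forty on this schedule. First run the three reporter groups with longer delays, say three and five hours. Book at the delay where saline approaches the drug-only count and formalin stays well above it, even if it labels fewer cells overall.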